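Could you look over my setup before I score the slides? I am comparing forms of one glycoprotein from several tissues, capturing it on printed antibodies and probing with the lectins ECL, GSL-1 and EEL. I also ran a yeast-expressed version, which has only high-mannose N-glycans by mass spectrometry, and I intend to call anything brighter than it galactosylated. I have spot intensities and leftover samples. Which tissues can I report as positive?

Hold off on scoring. These nominally galactose-specific lectins can bind high-mannose yeast protein, and ECL and GSL-1 signals can even exceed a galactosylated form's, so your cutoff could hide real positives. Reports from different labs are mixed, so check your yeast wells against buffer-only spots. Then make negatives from your tissue protein, using PNGase F if the ligands are N-linked. Include a mock digest, and verify removal and equal capture. Set each cutoff at the digested wells' mean plus three standard deviations. Report galactose only where signal exceeds it, falls on digestion, and has galactosidase or mass spectrometry support.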